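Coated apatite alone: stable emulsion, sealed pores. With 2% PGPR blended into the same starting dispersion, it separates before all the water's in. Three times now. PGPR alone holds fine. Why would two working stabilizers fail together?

Most likely they're interacting with each other because they go in together, so add the PGPR later. PGPR can adsorb on apatite, making the particles too oil-wetted to hold the interface while leaving too little free PGPR to stabilize the droplets. It could also be disturbing the coating or flocculating the particles.

The quickest check is to blend the apatite and PGPR as usual, spin out the solids, and emulsify using the supernatant. If that fails, the PGPR has been depleted, or stripped coating is interfering. If it holds, the particles themselves are disrupting the films, so look for clumps under the microscope.

I'd try these in order, at small scale:

- Emulsify two thirds of the water with apatite alone. Add PGPR at 2 to 2.5% of the oil phase, diluted in an equal mass of monomer, then mix in the remaining water and cure promptly. Shake in 25 second bursts throughout, since centrifugal mixing may fail with particles. Particles already at the interface are much harder to dislodge, and the last water probably gives PGPR fresh interface.
- Gently fold in the diluted PGPR for about 30 seconds once all the water is in. Low doses can leave pores sealed this way, so you may need more.
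- If the check points to depletion, premix with 5 to 10% PGPR to saturate the particles. Expect smaller pores and less exposed apatite.
- If you see clumps, halve the apatite and sonicate before adding water.

The best timing varies between systems, so compare the first two at equal dose. Check a fractured section by SEM, since a surviving emulsion may still give sealed pores. If no combination opens them, make the foam with PGPR alone and deposit apatite afterwards by alternate calcium and phosphate soaks.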